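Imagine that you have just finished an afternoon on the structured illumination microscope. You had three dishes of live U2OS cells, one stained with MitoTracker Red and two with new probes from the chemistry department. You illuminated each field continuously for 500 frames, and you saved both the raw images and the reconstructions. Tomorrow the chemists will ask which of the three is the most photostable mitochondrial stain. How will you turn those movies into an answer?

You might total up the light from each cell. But think about where that light comes from. Illumination injures mitochondria, and the dye they release can settle in the endoplasmic reticulum, still fluorescent. The cell may even get brighter while its mitochondria lose their label. No cell-free background correction removes that, so a leaky probe can come first.

You therefore have to find the mitochondria afresh in every frame. Smooth a copy of the movie gently, and let Otsu's method choose a new threshold each time, with one rule for all probes. Why each time? Mitochondria move, and they dim. A frozen cutoff keeps only the bright survivors. Look at early, middle and late masks, and wherever they lose dim mitochondria or admit reticulum, end the analysis or segment an independent mitochondrial marker.

Now measure on unsmoothed data, using averaged raw images if reconstruction rescaled the intensities. Starting brightness and illumination should match, even if that takes different dye concentrations. You need four means: M within the mask, C within a fixed cell outline, O in cytoplasm beyond a slightly dilated mask, and B beside the cell.

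Retention at frame n is [M(n) − B(n)]/[M(1) − B(1)]. Draw the corresponding curve for C next to it. Tell the chemists when mitochondrial retention reaches 0.8 and where it finishes, since some probes part company late.

Then give two separate scores. The first is off-target signal, (O − B)/(M − B). A rise suggests relocation, as does a cell curve lying above the mitochondrial curve, and line profiles against an expressed reticulum marker can confirm it. The second is damage. In the reconstructions, count frames until mitochondrial full width at half maximum has grown by a quarter.

This masking and ratio are working suggestions, so vary the threshold modestly before trusting the order. And if the chemists want bleaching alone, free of leakage and swelling, have them immobilize the dyes.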